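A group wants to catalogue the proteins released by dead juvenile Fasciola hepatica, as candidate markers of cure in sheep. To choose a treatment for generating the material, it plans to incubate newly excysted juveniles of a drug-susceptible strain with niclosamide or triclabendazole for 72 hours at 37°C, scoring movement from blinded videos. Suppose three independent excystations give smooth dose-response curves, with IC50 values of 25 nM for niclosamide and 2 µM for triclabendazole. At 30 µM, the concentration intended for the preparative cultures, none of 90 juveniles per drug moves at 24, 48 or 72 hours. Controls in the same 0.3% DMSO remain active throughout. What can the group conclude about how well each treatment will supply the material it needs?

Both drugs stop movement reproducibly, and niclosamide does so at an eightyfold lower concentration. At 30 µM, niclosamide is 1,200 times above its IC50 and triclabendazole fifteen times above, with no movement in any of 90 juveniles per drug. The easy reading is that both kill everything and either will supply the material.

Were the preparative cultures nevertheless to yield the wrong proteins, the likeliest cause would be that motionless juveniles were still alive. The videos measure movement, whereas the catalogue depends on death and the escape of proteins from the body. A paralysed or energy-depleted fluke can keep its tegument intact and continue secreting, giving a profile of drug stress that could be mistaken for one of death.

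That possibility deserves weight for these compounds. Does being 1,200 times above an IC50 tell me anything about death? That IC50 describes movement, and the concentration needed to kill could lie anywhere above it. Niclosamide uncouples mitochondria, and muscle could stop for lack of ATP while cells still have enough to keep their membranes intact. Triclabendazole acts differently, so the gap between its paralysing and lethal concentrations need not be similar. The eightyfold difference in potency gives me no reason to favour either as a killer.

Nor do three days of stillness settle it. The drugs were present throughout, so continuous paralysis would produce the same videos. Blinding, repeated excystations and active controls make the immobility convincing without showing its cause. How many juveniles survive cannot be worked out from these facts and has to be measured.

The group can conclude that both treatments fully immobilise juveniles, and that killing is undetermined for both. Before scaling up, I would treat a small batch with each drug at 30 µM for 72 hours, then wash and stain with fluorescein diacetate and propidium iodide, alongside live and heat-killed controls. Only a treatment that leaves nearly all juveniles dead should supply the catalogue. I am very sure that the present data cannot choose between them.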